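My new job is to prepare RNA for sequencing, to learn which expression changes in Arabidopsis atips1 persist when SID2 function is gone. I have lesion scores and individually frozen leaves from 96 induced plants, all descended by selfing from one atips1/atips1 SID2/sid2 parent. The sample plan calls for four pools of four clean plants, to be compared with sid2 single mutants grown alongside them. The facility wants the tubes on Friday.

I must genotype each clean plant at SID2 before pooling any tissue. The plan treats a clean leaf as proof of two mutant copies, but in atips1 one copy of the normally recessive sid2 allele already blocks lesions. About two thirds of the clean plants should therefore retain a functional gene. Pools chosen by eye could show SID2-dependent expression that I would wrongly report as independent of SID2.

From 96 plants I expect roughly 24 lesioned plants, 48 clean heterozygotes and 24 clean double homozygotes. I need 16 of the last group, so I will take a piece of every clean sample for PCR and build the pools from confirmed sid2/sid2 plants only.

Since this dominance has been shown for only one allele combination, I will also type some lesioned plants, expecting SID2/SID2, and compare the genotypes with the scores. Heterozygotes might stay clean because their salicylic acid falls just below a threshold, but that is unproven. Whatever the reason, they cannot represent complete loss of SID2.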